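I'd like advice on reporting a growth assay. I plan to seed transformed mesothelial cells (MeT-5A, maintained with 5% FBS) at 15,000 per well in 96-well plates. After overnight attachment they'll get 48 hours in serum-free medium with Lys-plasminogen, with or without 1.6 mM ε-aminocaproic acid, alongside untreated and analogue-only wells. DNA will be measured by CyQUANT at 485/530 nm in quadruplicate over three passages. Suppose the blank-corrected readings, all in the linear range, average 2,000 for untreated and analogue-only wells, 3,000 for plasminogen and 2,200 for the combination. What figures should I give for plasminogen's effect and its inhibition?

CyQUANT measures DNA, so your linear, blank-corrected readings can be compared directly. Serum withdrawal could mask an effect if it left the cells unable to respond, but all wells share that medium and plasminogen clearly raises the signal. The analogue alone leaves the baseline unchanged, so 2,000 serves for both comparisons. Plasminogen adds 1,000 units, of which 200 remain with the analogue.

Give the variation across the three passages, averaging the quadruplicates within each. Report that plasminogen increased DNA content by 50% over untreated cells after 48 hours in serum-free medium, and that 1.6 mM ε-aminocaproic acid inhibited this increase by 80%, leaving DNA content 10% above control.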